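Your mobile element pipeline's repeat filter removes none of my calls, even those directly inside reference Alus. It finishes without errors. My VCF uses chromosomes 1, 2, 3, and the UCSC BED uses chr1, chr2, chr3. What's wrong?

The chromosome naming mismatch is almost certainly the cause. Interval tools treat 1 and chr1 as different sequences, so the filter finds no overlaps and can finish normally. The pipeline should have checked for that.

Make a copy of the BED with the prefix removed, using `sed 's/^chr//' repeats.bed > repeats.nochr.bed`, and rerun the filter with it. That handles the numbered chromosomes, X and Y. The mitochondrial name (chrM versus MT) and unplaced scaffolds need a proper mapping, such as UCSC's chromAlias table. If you would rather rename the VCF, use `bcftools annotate --rename-chrs` with a two-column file of old and new names. You don't need to repeat the calling.

To confirm the fix, run `bedtools intersect -u -a calls.vcf -b repeats.nochr.bed | wc -l`. The count should now be above zero, and a call you know lies inside a reference Alu should disappear from the filtered output. Check too that both files come from the same assembly, because bare names often mean GRCh37 in human data, and an hg38 BED would then remove the wrong calls without complaint. If overlaps appear but nothing is removed, see whether the calls are just being flagged in the FILTER column.

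Regenerate anything made from the earlier output, since it was effectively unfiltered for repeats.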